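When you estimate distance from criticality from slow recordings of a limited set of neurons, the answer can depend on how many neurons you include. The multistep regression estimator of the branching parameter, m, is usually trusted to tolerate subsampling. Yet in calcium imaging of the larval zebrafish habenula (nuclear GCaMP6s, MLspike inference, about 15 Hz), estimated m falls as neurons are dropped. Taking estimates at face value could therefore make animals with fewer recorded neurons look further from criticality.

In a simulated lattice network with m near 0.8 per 60 ms frame, the estimate falls below the true value because spikes from a small, fixed subset of neurons are summed into slow frames. The same combination probably explains the decline in fish, since a slow indicator should pool spikes across each frame. Differences among real neurons may also contribute.

To check your own data, draw repeated random subsets of neurons at several sizes for each animal, refit m, and plot the average against neuron count. If the curve is still rising at your full count, read m as a possible lower bound. The curve reveals dependence on count, but does not identify its cause or correct it.

If counts differ between animals and the curves still rise, the first thing to try is an extra comparison at one common count, as large as practical, averaging over random draws. See whether any group difference survives there and at other counts. Report this beside the all-neuron result, because matching discards neurons, excludes animals below the chosen count, and can leave a bias that depends on the true m.

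In the lattice at m near 0.8, underestimation is severe only below about 100 neurons. Don't assume that this threshold carries over to real recordings, and check first with other indicators, inference methods, frame rates or brain regions.

Using every neuron can still be right. The same lattice gives nearly correct estimates with 125–250 neurons, and the bias is almost negligible when m per frame is very close to 1 (0.9985). A near-critical network is not automatically safe, as 0.985 per 4 ms becomes about 0.8 per 60 ms frame.

If frame intervals (Δt) differ between recordings, compare the autocorrelation time, τ = −Δt/ln(m), instead of raw m. Then let the curves decide. If they are flat across the counts your animals span, keep every neuron. If they still rise, treat m as a possible lower bound and check any group difference at equal counts before interpreting it.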